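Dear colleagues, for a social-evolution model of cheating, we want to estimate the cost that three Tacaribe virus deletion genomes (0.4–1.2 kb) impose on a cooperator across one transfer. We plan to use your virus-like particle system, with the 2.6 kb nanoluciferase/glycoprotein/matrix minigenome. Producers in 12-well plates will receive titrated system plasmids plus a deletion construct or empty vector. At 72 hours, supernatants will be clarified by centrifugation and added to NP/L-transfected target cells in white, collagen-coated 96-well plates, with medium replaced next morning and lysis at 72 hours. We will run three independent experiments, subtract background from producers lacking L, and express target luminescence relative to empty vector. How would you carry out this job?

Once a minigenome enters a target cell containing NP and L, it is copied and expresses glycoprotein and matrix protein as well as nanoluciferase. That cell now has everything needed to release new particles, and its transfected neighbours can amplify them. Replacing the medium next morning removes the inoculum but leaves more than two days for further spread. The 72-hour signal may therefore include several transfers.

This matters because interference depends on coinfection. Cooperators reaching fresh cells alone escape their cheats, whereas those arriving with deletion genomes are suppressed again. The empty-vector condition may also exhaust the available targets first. All of this is encouraged by the NP and L supplied to the targets, so what else does that supply do? These proteins are the shared resource for which cheat and cooperator presumably compete. Making them plentiful could weaken interference even in the first cell entered, and strong amplification could flatten differences in how much minigenome arrived. Blocking spread alone would leave both problems, and the model would risk receiving a cost that is much too small.

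Untransfected targets would depend on the machinery delivered in the particles, which should also limit onward spread. Their signal will be lower, but nanoluciferase may be bright enough to compensate.

I would make untransfected cells the primary readout at 72 hours, with the same supernatants on NP/L cells in parallel to reveal any masking, and calculate ratios to empty vector separately for each. First, I would check that empty-vector supernatant on untransfected cells gives a signal clearly above that from producers lacking L, and that diluting it lowers the signal.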